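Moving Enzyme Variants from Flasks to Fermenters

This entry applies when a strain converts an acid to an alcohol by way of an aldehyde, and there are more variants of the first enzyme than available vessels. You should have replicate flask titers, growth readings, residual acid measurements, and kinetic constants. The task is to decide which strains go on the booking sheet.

Flask results arise at low flux, where aldehyde removal can keep pace. In fermenters, fast enzymes may poison cells, letting a much slower variant win.

1. Keep normally growing variants with roughly wild-type titers. Disregard leftover acid, because excessive activity also causes it.
2. Order them by kcat × S/(Km + S) at plausible substrate concentrations S, because similar titers conceal different activities.
3. Book wild type, the best producer, the slowest survivor, and one filling the biggest activity gap, because the optimum is unknown.
4. Repeat the winning run, because evidence for this approach is limited.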